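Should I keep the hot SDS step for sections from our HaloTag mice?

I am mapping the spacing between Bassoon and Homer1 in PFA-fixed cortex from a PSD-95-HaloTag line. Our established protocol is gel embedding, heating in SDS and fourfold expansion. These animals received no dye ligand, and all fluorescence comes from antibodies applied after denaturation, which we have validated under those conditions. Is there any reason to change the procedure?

Keep it. Softening is a concern when you quantify dye already bound to HaloTag, because escaping protein carries that signal away. For those measurements at twofold, lightly anchored sections in a high-acrylamide, low-acrylate gel can go straight into water, though success varies by lab and needs checking on one section.

Your tissue contains no such dye, and your labels arrive afterward. Fourfold expansion also generally needs softening. Denature, wash out the SDS, stain and expand as usual, then check for distortion and divide your distances by the measured expansion factor.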